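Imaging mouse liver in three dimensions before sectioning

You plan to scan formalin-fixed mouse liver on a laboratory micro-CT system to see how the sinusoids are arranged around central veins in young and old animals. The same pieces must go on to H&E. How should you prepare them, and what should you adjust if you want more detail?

Unstained liver can look very different depending on its preparation. By eye, freeze-drying reveals sinusoids and some nuclei where an unoptimized paraffin scan gives only coarse architecture, and H&E remains good afterward.

Check the paraffin technique first, because results vary between labs and careful scans in wax can resolve nuclei. Scan a narrow core for hours to days, apply drift correction and phase retrieval, and compare it with a stained section.

If the sinusoids are still missing, process a spare piece. This recipe works in human liver and needs validating in mouse.

1. Soak a fixed 3 mm piece for 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid.
2. Wash, then give it 30 minutes each in 50, 60, 70, 80, 90, 96 and 100% ethanol.
3. Snap-freeze in liquid nitrogen and lyophilize for 24 hours.
4. Scan dry with roughly 0.7 µm pixels, then rehydrate and embed.

Scant evidence suggests that about 30% of the volume remains, so measure before and after. Switch only if detail improves and both shrinkage and staining are acceptable.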